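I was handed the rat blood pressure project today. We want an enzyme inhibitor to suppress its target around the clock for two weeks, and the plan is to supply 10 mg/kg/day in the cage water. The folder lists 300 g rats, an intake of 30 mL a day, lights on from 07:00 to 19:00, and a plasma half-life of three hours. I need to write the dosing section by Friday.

The recipe is easy: 10 × 0.3 ÷ 30 gives 0.1 mg/mL. But that only fixes how much goes in each day, and I need to know when it goes in. Rats do most of their drinking in the dark. With no further intake, the fraction left is 0.5^(hours ÷ 3), so I would have a quarter of the dawn level at 13:00 and about 6% at 19:00. Occasional sips will soften that, but perfect bottle weights could still conceal hours of uninhibited enzyme.

Starting early won't help, since so little carries over. A stronger solution would raise the night peak and might be toxic. I'll ask our veterinarian about a minipump or a longer-lived inhibitor.

Whichever we choose, I want plasma from both sexes at 07:00 and 19:00, near the start and end of treatment, along with body weights and tissue checks for injury. Morning blood alone would flatter a bottle regimen. I don't yet know whether inhibition outlasts the drug in plasma, so I'll also measure enzyme activity in the evening.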